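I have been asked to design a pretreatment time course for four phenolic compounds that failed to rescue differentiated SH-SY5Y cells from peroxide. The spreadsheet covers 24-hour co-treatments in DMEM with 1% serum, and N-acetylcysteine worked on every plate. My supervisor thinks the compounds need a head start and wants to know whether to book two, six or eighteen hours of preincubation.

Before blaming timing, I need to question the medium. Low-serum DMEM can conceal protection that needs no pretreatment elsewhere. The N-acetylcysteine wells cannot reassure me, since it rescues in both DMEM and Neurobasal.

I'll switch half the cultures to serum-free Neurobasal-A plus 0.4% antioxidant-free B27 the day before dosing, find equally damaging peroxide doses, and still add compounds simultaneously with peroxide. Support for this comes down to one compound, carnosic acid, so I'll include it at 5 µM. If it protects in Neurobasal and ours still fail, I'll plan the time course.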